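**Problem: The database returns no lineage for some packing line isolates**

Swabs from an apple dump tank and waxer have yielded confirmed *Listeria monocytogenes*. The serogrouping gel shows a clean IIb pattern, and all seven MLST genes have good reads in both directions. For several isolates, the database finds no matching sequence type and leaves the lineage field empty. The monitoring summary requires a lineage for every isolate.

The IIb pattern shows that ORF2819 is present, and that marker occurs in some lineage III strains as well as in lineage I. Filling the blanks with "I" can therefore hide lineage III, which may form a substantial share of a packinghouse's isolates. Fresh reagents, extra controls and reruns will not help, since the band is real.

**Remedy**

1. Mark each affected record "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)."
2. Search for the closest known MLST profiles. If six of seven alleles match a member of an established clonal complex, the isolate joins that complex and normally takes its lineage. If every known sequence type (ST) differs at two or more loci, it is a singleton and needs a tree.
3. Gather references from lineages I, II, III and IV. Include all four, because an isolate cannot cluster with a lineage you have left out.
4. Join the seven gene sequences in the same order for every singleton and reference, align them, and build a neighbor-joining tree. If you have genomes, use core-genome MLST allele differences in preference.
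5. Assign a lineage only where the isolate clearly groups with that lineage's references. If branch support is poor, or individual genes point to different lineages, sequence the genome.
6. Compare the assignment with the gel. Where they conflict, the tree decides. Enter, for example, "lineage III" and "PCR serogroup IIb" in separate fields, and do not infer a serotype.

**Scope**

Isolates with established STs of known lineage can skip this procedure. Most IIb isolates do belong to lineage I, and a missing database match is no proof of lineage III. Evidence on how often the mismatch occurs is thin, so keep track of conflicts in your own collection.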